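A fitted molecular potential is meant to predict energy from atomic positions. Some add single-atom terms to interaction terms. Pin the former to the average training energy, and the interactions distort to compensate. Test errors look fine, yet an unsampled barrier can become a downhill slope, probably because the fit lacks a deep binding well. Whatever you pin wrongly, the adjustable part pays for.

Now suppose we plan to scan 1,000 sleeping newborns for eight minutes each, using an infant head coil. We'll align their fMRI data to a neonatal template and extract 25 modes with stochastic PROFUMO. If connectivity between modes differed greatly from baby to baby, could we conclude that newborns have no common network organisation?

What have we pinned? The number of time courses. What can bend, like those interactions? The connections. Force several signals into one time course and you can get spurious edges, different in every baby, hiding whatever organisation they share.

The chemist can calculate the right atomic energies, but we have to try several counts. In large adult cohorts, stochastic PROFUMO gives sparser and much more uniform connectivity at 100–150 modes than at 25, short scans included. That's probably because it keeps the broad networks while adding overlapping modes for their parts. For newborns, we can only suspect it. So refit at 100 and 150, and confirm that the added modes aren't empty or artefactual. Classic PROFUMO can leave only about 40, and changing version may not be enough. Then see whether the babies still disagree.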